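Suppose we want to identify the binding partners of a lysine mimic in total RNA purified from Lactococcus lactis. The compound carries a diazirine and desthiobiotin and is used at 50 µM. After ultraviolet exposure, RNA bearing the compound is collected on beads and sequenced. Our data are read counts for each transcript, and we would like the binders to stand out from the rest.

Let t be the fraction of target captured and b the fraction of other RNA captured. Reads measure proportions, so a rare target's enrichment is about t/b. Preinstalled desthiobiotin or its linker apparently contacts many RNAs, and irradiation locks those contacts in, raising b. Competition can still lower t, so it misses this problem. Losses shared by all transcripts, however, cancel from t/b. Therefore, crosslink with a small alkyne probe, click desthiobiotin on afterwards despite losing about half, and compare with a matched ligand-free probe. Evidence is limited, so measure both fractions by RT-qPCR.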